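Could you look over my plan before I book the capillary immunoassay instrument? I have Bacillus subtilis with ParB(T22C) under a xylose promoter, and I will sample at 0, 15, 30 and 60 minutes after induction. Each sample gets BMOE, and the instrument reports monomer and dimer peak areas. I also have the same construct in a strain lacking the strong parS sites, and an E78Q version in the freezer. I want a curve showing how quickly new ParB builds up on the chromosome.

Build that curve from ChIP-qPCR. The instrument will measure your peaks precisely, but they describe gate conformation. With normal hydrolysis, much of the ParB at parS apparently has an open gate, so expect dimer near background throughout, even as the chromosome fills. Leave E78Q in the freezer. It gives a strong dimer largely without parS and also changes where ParB sits.

At each time point, fix both hydrolysis-proficient strains with formaldehyde, shear the chromatin, save input and immunoprecipitate with anti-ParB serum. Measure recovery relative to input at each parS site, its flanks and a distant locus. Subtract the recovery in the strain lacking the sites at the same time point, then plot the difference against time. Use your instrument to confirm that both strains make similar amounts of ParB.

If you need totals, integrate background-subtracted ChIP-seq signal over whole enriched regions, ideally with a spike-in, because spreading may change during induction. Call the result relative occupancy, and check the trend by imaging the fraction of fluorescent ParB in foci.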